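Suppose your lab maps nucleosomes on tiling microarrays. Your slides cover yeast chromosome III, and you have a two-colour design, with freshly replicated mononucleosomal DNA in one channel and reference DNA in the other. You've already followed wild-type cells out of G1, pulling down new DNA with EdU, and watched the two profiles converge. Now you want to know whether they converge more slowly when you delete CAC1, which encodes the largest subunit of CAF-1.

What goes on the next slide? You'll be tempted to repeat the labelling exactly. But equal treatment is fair only if both strains tolerate it. Release cac1Δ into 50 micromolar EdU and it can switch on its checkpoint and struggle through S phase, although its timing is roughly normal without the analogue. Waiting longer just gives you stressed cells later.

So mark the DNA by weight, and redo the wild type that way too. Feed both strains carbon-13 glucose that is also deuterated, plus nitrogen-15 ammonium sulphate, until their DNA is heavy throughout. Arrest with alpha factor, give them a further hour of arrest in light medium, and let them go without EdU. Every copied duplex now has one light strand. Fix your time points, digest with MNase, and spin the purified DNA in caesium chloride. After dialysis, heavy-light DNA gets one dye and heavy-heavy gets the other.

You pay with about a third of the enrichment, and you miss the first five minutes or so. And the EdU problem has only been described qualitatively, in one mutant. If you fancy a lower dose, first test replication and checkpoint activation against an unlabelled culture.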